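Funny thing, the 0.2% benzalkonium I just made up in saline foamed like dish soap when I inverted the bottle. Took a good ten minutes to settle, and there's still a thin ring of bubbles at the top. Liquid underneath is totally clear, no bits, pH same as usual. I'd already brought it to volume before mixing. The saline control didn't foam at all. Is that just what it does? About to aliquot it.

Yes, that's just what it does, so go ahead and aliquot. Benzalkonium chloride is a cationic surfactant, and at 0.2% it foams readily and can leave a ring of bubbles for quite a while. Plain saline has nothing in it to stabilize bubbles, which is why your control didn't foam.

You brought it to volume before mixing, so the foam didn't affect your reading of the meniscus, and the remaining ring holds too little material to matter. A clear solution at its usual pH is what you want.

Give it one gentle swirl, pipette from below the surface and dispense slowly down the wall of each tube. Reverse pipetting helps if bubbles keep forming in the tip. Next time, swirling or stirring slowly will save you most of the ten-minute wait.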